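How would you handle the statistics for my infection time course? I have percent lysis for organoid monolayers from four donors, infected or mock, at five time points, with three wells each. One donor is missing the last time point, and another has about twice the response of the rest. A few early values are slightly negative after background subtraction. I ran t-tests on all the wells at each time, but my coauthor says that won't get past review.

I'd average the triplicate wells and fit a mixed model with donor as the biological replicate. Your coauthor is right: wells from one donor aren't independent, so your n is four.

1. Keep the negative values. They are ordinary noise around zero, and clipping them biases the early means upwards.

2. Subtract mock from infected for each donor at each time. This preserves the pairing and leaves 19 differences.

3. Fit those differences with time as a categorical fixed effect and donor as a random intercept. In R, use lmer(difference ~ factor(time) + (1 | donor)) with Kenward-Roger degrees of freedom. The time effect tests whether the infection response changes over the course. Use emmeans to test each time's difference against zero, with Holm correction. Prism's mixed-effects analysis is an alternative if you don't use R.

4. Retain the incomplete donor without imputing anything. The model handles the gap provided it is unrelated to the missing result. If that monolayer was lost through extensive lysis, say so, because the final estimate may be too low.

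5. Keep the strong responder too, since twofold donor variation is plausible. Check the residuals and refit without each donor in turn to see whether the effect size holds. Avoid a log transformation with these negative values.

If the spread grows markedly with time, as it may with that donor, the model's equal variance assumption is doubtful. In that case, calculate each donor's area under the difference curve over the four shared times and run a one-sample t-test against zero, showing the last time descriptively. This is also the simpler choice if you only claim that infection increases lysis. Skip Wilcoxon, which cannot give a two-sided p below 0.125 with four pairs.

Plot each donor's curve, report effects with 95% confidence intervals, and state in the legend that n is four donors, or three at the final time.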